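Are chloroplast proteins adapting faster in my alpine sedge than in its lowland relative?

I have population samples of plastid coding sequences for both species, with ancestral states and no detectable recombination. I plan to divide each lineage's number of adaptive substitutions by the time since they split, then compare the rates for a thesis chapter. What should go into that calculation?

Get each numerator right first: a = kA − kS × PA/(PS + 1), using non-synonymous (A) and synonymous (S) divergence (k) and polymorphism (P). Plastid sweeps can fix mildly deleterious alleles, and excluding high-frequency polymorphisms conceals this, potentially manufacturing your rate difference.

Diagnose each species separately. If the polymorphism ratio drops clearly from below 15% derived frequency to 15–75%, and the latter window gives positive a, use every segregating variant at 15% or above. Keep 15–75% where clonal interference dominates, and distrust both under background selection. Before crediting altitude, check whether the difference survives both windows.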